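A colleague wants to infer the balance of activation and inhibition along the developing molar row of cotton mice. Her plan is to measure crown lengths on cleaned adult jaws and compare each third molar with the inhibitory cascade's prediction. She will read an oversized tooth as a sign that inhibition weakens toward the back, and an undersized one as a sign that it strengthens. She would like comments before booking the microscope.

The choice of length would decide her biological conclusion. In cotton mice, the third molar averages roughly a tenth above prediction in length, which she would read as weakening inhibition. In length-times-width area, the same teeth average somewhat less than a tenth below prediction, which she would read as strengthening inhibition. This is possible because every area ratio is a length ratio times a width ratio, and the two need not change in step along the row. Nobody has established which measure better reflects development, so she should analyze both.

1. Select complete rows, and record maximum length and width for each of the three molars. Multiply them to obtain areas.
2. Apply M3/M1 = 2(M2/M1) − 1 to the lengths and then to the areas. Use exactly the same animals, so that a difference in sampling cannot explain a disagreement.
3. State for each measure whether the third molar lies above or below its own prediction.
4. As a sensible check on uncertainty, calculate D = (M3 − 2 × M2 + M1)/M1 for every animal under each measure. Positive values mean larger than predicted. Resample animals with replacement to get a 95% bootstrap interval for each mean.
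5. If both intervals fall on the same side of zero, report that direction and name both measures. Otherwise, give separate results, treating any interval that includes zero as no clear departure.

The extra cost is one width per tooth and a second run of the analysis. That will not reveal which measure tracks the developmental signals, but it will show whether her inference survives a change of measure. If the directions oppose each other, as she should expect, neither alone justifies a claim of weaker or stronger inhibition.

I recommend that she book the microscope, add widths to the data sheet, and write her results for length and area side by side.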